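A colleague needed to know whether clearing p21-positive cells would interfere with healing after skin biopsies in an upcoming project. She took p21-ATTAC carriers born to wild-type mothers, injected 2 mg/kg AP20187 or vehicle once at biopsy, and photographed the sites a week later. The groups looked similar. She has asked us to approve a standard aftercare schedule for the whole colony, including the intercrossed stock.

Approval should wait. Wild-type mothers make these carriers heterozygous, and one copy may give too little killing at this dose, whereas homozygotes in the intercrossed stock could heal more slowly. Repeat the regimen in confirmed homozygotes. Keep dosing at biopsy, since stored mRNA produces p21 in as little as 90 minutes, but compare area relative to day 0 on days 1–3, when the cells matter most. Because labs report differing outcomes, verify loss of dermal cells staining for p21 protein at 24 hours before basing aftercare on the curves.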